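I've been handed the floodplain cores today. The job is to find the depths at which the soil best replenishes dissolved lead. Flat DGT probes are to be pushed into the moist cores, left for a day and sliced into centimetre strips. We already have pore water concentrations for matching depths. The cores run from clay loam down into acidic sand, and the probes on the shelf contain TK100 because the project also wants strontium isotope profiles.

Most people would divide each strip's DGT concentration by its pore water concentration and plot that ratio, R, against depth. But TK100 trades protons for cations, which can strip lead from nearby solids. My ratios could come out three to ten times those from Chelex, and the poorly buffered sand could show a false peak. So I'll insert Chelex probes alongside and read resupply from their R profile, saving TK100 for strontium and isotopes. The acid explanation is only inferred, so I'll also compare pH against the probe and away from it.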